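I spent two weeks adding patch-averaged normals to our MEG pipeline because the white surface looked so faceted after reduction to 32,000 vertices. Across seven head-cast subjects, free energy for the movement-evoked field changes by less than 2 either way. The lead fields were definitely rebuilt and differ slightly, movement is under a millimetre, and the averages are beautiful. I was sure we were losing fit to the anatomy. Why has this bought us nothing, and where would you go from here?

Most likely the correction is too small for MEG to see. At 32,000 vertices the spacing is about 2 to 3 mm, and vertex normals already average neighbouring faces, so the faceting looks worse than it is. Patch averaging turns white-surface normals by only about 10 degrees, while errors need to reach roughly 15 to matter even in clean data. Smooth source priors and shifts of current to nearby vertices absorb small errors.

I'd go next to link vectors joining corresponding white and pial vertices. Cortical columns need not cross the white boundary perpendicularly, which smoothing cannot fix. Links differ from its normals by around 25 degrees, so they may well improve your fit.

Keep the same vertices and triangulation on both surfaces, since independent decimation destroys the pairing. Leave sources on the white surface, orient them along pial minus white position scaled to unit length, and rebuild the lead fields. Invert with identical data, modes and prior settings, looking for free energy gains above 3 in most subjects.

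If links also tie, spend an afternoon measuring your sensitivity. Rotate the normals by 5, 10, 20 and 40 degrees, coherently over each patch because independent jitter averages out. Compare the free energy curve with the angles between your candidates in active sensorimotor cortex.

If it only falls beyond those angles, keep the original normals and move on. If it barely falls at all, the inversion is probably compensating, so repeat with a single small patch around the peak. If some rotations improve it, suspect a systematic orientation or coregistration error, since a head-cast can hold someone still in a slightly misregistered position.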